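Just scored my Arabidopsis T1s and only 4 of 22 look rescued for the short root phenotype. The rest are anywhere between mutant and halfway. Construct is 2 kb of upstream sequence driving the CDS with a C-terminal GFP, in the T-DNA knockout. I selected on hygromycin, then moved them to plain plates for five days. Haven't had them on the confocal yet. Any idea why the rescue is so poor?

My first suspect is the hygromycin, on top of normal T1 variation. It stunts roots even in resistant seedlings, and five days may not be enough to recover. Four good rescues suggest the fusion can work.

1. Selection stress or escapes could be masking rescue. Genotype for the transgene, then score T2s germinated on plain vertical plates beside wild type and mutant at about seven days.
2. Expression varies widely with insertion site and silencing. Look at GFP in a few rescued, intermediate and unrescued roots at identical settings. If rescue tracks brightness, choose the well-expressing lines.
3. The 2 kb may lack elements in introns, further upstream or downstream. Suspect this if GFP is consistently faint or in the wrong cells, and switch to a genomic fragment with its own 3′ region.
4. The tag may reduce activity. If roots with good signal in the right cells stay short, try an untagged or N-terminally tagged version, provided there is no N-terminal targeting signal.

I wouldn't reclone yet. Take the four rescued plants and six to eight intermediates to seed, and confirm they are homozygous for the knockout. Keep about three lines that segregate 3:1 for resistance on a separate plate. On the plain plates, their non-transgenic T2 siblings give you a built-in mutant control.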